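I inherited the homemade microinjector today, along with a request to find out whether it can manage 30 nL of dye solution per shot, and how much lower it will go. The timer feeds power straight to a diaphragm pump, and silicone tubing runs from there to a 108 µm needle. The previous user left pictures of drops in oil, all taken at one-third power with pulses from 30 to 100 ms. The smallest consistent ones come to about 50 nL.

The timer switches the motor itself, so every shot begins with an unpressurized line. Part of each pulse must go into reaching the capillary threshold, 2γ/R. At one-third power that climb is presumably slow and variable, which would explain why only fairly big drops were consistent. I therefore shouldn't treat 50 nL as the needle's limit, and reducing power further is unlikely to help. Full power with a very brief pulse could halve it.

I'll go straight to maximum and 10 ms, watching for jets. I want five shots per setting, photographed in oil with a graticule and converted by πd³/6. My 30 nL target corresponds to a diameter of about 386 µm. Then I'll take off 1 ms at a time without touching the power, until I get dropouts or much worse scatter. The setting just above that is my answer, provided a fresh series agrees.

I haven't measured the pressure rise, and the halving is only a rough expectation from sparse evidence. I won't promise 30 nL until I've seen it, and a replacement needle will mean starting over.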